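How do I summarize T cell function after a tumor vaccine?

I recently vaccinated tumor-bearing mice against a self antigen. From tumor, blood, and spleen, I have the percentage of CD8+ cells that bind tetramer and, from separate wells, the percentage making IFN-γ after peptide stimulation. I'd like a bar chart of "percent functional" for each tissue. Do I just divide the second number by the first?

Drop tetramer as the denominator. In these tumors, low-avidity cells can fail to stain yet make some IFN-γ when flooded with peptide, so your bar could exceed 100% despite real dysfunction.

Chart both frequencies after background subtraction. A tetramer shortfall confined to tumors suggests missed cells, though it won't occur in every model and neither assay catches everything.

For function, compare IFN-γ brightness, TNF-α, and CD107a among producers across tissues. Next time, add a tenfold dilution series, dividing by each sample's saturating response. Needing more peptide indicates lower avidity.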